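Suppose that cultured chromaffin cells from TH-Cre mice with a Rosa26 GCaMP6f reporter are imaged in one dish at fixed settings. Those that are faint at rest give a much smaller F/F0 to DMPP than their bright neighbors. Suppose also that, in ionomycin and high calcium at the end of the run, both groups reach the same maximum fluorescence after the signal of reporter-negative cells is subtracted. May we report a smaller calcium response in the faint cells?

Write the signal as F = A + N × b, where A is autofluorescence, N is the amount of indicator and b is its calcium-dependent brightness. Then F/F0 = (A + N × b_peak)/(A + N × b_rest).

Faint TH-Cre cells normally need an indicator check, since a small N could pull this ratio toward one. At saturation, however, b is the same in every cell, so equal corrected maxima mean equal N. That rules out weak expression here and leaves calcium to explain the difference. Use F/F0 as usual, and report the smaller calcium response.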